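Dear Student,

When an N-type calcium channel blocker raises calcium in a dendrite, you might decide that those channels admit none. They do, but they also activate potassium channels, so blocking them broadens the voltage spike and lets more calcium in elsewhere.

Likewise, repeatedly giving Arabidopsis buds iodide to remove hydrogen peroxide also raises the petals' superoxide signal, for unknown reasons. Altered cell shapes could then reflect either oxidant. Both treatments change more than their labels promise.

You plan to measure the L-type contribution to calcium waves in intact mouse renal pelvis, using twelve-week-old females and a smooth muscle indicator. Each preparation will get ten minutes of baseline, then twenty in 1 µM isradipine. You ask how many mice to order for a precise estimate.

Your estimate also rests on one treatment, and replication cannot separate effects that always arrive together. Isradipine is your iodide, and T-type channels, which it also inhibits, are your superoxide. They appear to support waves, so you could overstate the L-type share very precisely.

On limited evidence, 1 µM isradipine abolishes detectable waves here, whereas 1 µM nicardipine spares frequency and propagation. Abolition may involve T-type block, and resistance may reflect the less sensitive L-type channel Cav1.3.

Order twelve mice for a pilot, three each for nicardipine, isradipine, the selective T-type blocker TTA-A2 and time-matched vehicle. Run tenfold steps from 1 nM to 10 µM, compare animal averages, and size the full experiment from their variance.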